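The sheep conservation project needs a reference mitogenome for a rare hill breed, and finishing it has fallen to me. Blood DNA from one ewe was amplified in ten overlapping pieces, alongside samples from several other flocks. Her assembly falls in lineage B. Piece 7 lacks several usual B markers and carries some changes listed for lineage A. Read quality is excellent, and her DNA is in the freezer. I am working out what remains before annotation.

The missing B markers and the added A markers share one PCR product. Sheep mitochondria do not recombine, so a change of ancestry at primer boundaries points toward two animals in one assembly. I will check those boundaries first.

Which animal is our ewe? Nine pieces against one favours B, but several tubes can be exchanged together. Piece 7 might be her only contribution, in which case it would repeat perfectly while the reference remained mostly wrong.

So the freezer DNA must supply new PCRs for both sides: the full length of piece 7 with its overlaps, plus at least one other piece where A and B differ. I will cover all ten if the DNA allows. Leftover amplicons would merely repeat any tube error.

After typing each product separately, B throughout means replacing piece 7 entirely, while A throughout means sequencing her whole mitogenome again. Continued disagreement means investigating contamination or mitochondrial copies in the nucleus. Annotation can start once markers and raw overlaps agree. I should also search the other flocks' assemblies for her missing pieces.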